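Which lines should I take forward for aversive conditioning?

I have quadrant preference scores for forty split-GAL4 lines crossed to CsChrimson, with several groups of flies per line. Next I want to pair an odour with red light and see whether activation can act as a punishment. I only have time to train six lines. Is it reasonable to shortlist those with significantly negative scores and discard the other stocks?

Keep the stocks for now, because that rule could discard useful candidates. Each score combines the effect of activation with the flies' response to the light itself. Empty split-GAL4 flies carrying the effector can consistently prefer red quadrants, so an aversive line may land at zero or slightly above it.

Cross the double empty-hemidriver stock to your CsChrimson stock. Run the offspring interleaved with fresh groups of your candidates, matching rearing, retinal and intensity. Don't use plain empty GAL4, which can show no attraction when the split version does. This offset has not been widely documented, and only your own control will tell you its size.

For each line, calculate ΔPI = line mean − control mean, with standard error √(s₁²/n₁ + s₂²/n₂), using each genotype's standard deviation and number of groups. Correct for the number of lines tested and shortlist reliably negative differences. Subtracting a shared baseline won't reorder the means, but it can change how many lines qualify. If the control sits tightly at zero, your list will barely change.

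Confirm your favourites with second drivers. Whether their avoidance signal also supports learning is what the conditioning will test.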